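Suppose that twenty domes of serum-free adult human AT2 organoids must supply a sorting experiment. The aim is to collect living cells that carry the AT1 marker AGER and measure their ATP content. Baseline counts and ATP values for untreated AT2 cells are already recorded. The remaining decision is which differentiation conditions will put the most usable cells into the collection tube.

Most people would maximise staining by inhibiting LATS and withdrawing Wnt activators and growth factors. However:

Usable cells = cells grown × AGER-positive fraction × fraction released alive and single.

Withdrawal favours the middle term but can depress both others, because organoids become small, unhealthy and difficult to dissociate. Since LATS inhibition induces AGER without withdrawal, it follows that you should add the inhibitor to full expansion medium, starting with 10 µM TRULI for a week. Accept a mixed, mainly transitional population and up to thirty minutes of closely watched TrypLE digestion. Confirm the yield by counting live AGER-positive singlets per dome.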